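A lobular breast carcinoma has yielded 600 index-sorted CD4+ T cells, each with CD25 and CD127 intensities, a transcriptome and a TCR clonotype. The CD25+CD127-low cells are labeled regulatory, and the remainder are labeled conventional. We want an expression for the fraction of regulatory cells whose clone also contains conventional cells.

Dividing cells keep their TCR, so one clone can occupy several gates. Let pᵢ be clone i's frequency among Tregs. Summing pᵢ over clones also found among CD25-negative cells gives A. Summing over clones shared only with CD25+CD127+ cells gives B. The present labels therefore yield A + B, which can be positive even when A is zero.

In breast tumors, CD25+CD127+ cells can resemble activated Tregs, so B can be substantial without crossing lineages. Report A and B separately. Evidence is limited, so check FOXP3, CCR8, LAYN and CTLA4 across all three gates.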